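Flipping one stereocentre can stop a protein-destroying drug from recruiting one of its two helper enzymes. Yet the altered drug may work as well as the original, probably because more accumulates in cells and acts through the remaining enzyme. A useful helper appears idle.

The antimalarial fosmidomycin shuts down the parasite's manufacture of certain essential lipids. Human plasma blunts its effect, because the parasite scavenges a replacement, probably geranylgeraniol. Growth then understates how much manufacture normally contributes. Both assays record that a job was done, while concealing what did it.

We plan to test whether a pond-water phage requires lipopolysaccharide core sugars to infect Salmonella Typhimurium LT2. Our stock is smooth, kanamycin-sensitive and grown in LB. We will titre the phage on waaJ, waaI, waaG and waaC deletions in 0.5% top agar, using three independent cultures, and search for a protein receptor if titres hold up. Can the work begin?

Here again, a component is disabled and only the final yield is counted, so any replacement will hide the loss. The core corresponds to the missing helper or blocked synthesis, and a membrane protein such as OmpC to the fallback. But the second enzyme and the plasma lipid are available from the outset, whereas these deletions can create the opportunity. All four remove O-antigen, the outer sugar coat that covers such proteins. The whole panel could plaque even if wild-type infection strictly requires a core sugar, although nobody knows how many phages behave this way.

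Before starting, add a mutant that changes the core with the coat left on. Delete waaB to remove the branch galactose, verify the O-antigen ladder on a silver-stained gel, and prepare a complemented strain. Compare these with wild type, and compare the truncations with ΔwaaL, which has a complete but uncoated core. Measure adsorption on all of them, whether or not they plaque, beginning with 0.01 phage per cell for 20 minutes.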